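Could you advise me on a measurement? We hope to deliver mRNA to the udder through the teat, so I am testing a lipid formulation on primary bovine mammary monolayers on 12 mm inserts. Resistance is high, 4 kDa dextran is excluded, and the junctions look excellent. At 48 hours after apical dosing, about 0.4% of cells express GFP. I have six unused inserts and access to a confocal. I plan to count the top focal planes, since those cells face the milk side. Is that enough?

Those planes could give you the most misleading count. Primary cultures sometimes carry unpolarized cells above a perfectly tight sheet, and they may be much easier to transfect. At your frequency, they could account for the whole signal.

Use two inserts for an early fixation, around eight hours, two for 48 hours, and two as undosed 48-hour controls. Save an apical wash from each. Stain nuclei, ZO-1 and E-cadherin, mount with spacers, and image preselected fields through their full height at intervals of at most 1 µm.

Map the sheet with GFP switched off, then check each positive in XZ and YZ. Does it sit among its neighbors and share their junctional ring, or lie above them? Record the two classes separately, setting unclear cells aside. Report integrated positives as a percentage of all integrated cells.

Please don't write off the upper cells immediately. Extra overlying cells after dosing, early positives within the sheet and green cells in the washes would together suggest real delivery followed by expulsion. The artifact has only qualitative support, from another tissue, so let your controls decide.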